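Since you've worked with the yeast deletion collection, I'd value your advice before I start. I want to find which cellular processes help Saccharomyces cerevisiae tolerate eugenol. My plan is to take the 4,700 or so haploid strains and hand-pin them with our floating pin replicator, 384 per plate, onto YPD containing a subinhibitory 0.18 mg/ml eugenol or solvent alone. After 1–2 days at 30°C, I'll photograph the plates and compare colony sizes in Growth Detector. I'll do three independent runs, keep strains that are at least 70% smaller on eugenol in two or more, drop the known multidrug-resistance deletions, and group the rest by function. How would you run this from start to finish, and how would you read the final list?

At 384 per plate, you need about 13 plates per condition per run, which is manageable by hand. My first thought is whether uneven pinning or image measurement could create false hits. Individual spots will vary, but a 70% reduction is far beyond ordinary scatter, so it would usually take a nearly missed transfer. That would have to happen to the same strain, on the eugenol plate, in two independent runs. Even if it happened to 1% of spots at random, you'd expect only about one or two false hits across the collection. Your design already handles that well.

I'd thaw the collection onto YPD with G418 and grow fresh source plates for each run. Add eugenol to cooled agar, match the solvent in the controls, and pour level plates of equal volume. Because eugenol is volatile, use them promptly and bag them separately from the controls. Confirm that the parent strain grows nearly normally at 0.18 mg/ml in that batch.

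Pin both conditions from the same source, reloading for each transfer and sterilising between source plates. Incubate at 30°C and photograph each pair at the same time under fixed lighting, before the colonies crowd. In Growth Detector, normalise to each plate's typical colony size, then compare each strain with its own solvent control, setting aside those that barely grow there.

Apply your two-of-three rule, remove the multidrug-resistance genes while keeping a record of them, and test for functional enrichment against the strains that were eligible for your list. Confirm representatives of each group by spot dilution, and complement the ones you intend to pursue.

Go ahead as planned, and read the final list as nonessential genes whose loss strongly sensitises yeast to eugenol. Several hits in one pathway or complex are your best evidence that the process supports tolerance, whether or not eugenol targets it directly.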